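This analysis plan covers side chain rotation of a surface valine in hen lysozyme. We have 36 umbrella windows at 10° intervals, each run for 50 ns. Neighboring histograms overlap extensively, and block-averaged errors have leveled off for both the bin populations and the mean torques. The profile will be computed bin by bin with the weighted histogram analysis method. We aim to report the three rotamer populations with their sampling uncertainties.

Sampling errors will be used without an added noise term. Inferring separate noise variances for values and torques becomes important when a Gaussian process learns its kernel, since unaccounted mismatch can collapse the length scale. Our binwise estimate has no kernel, so that failure cannot occur.

We will solve the weighted histogram equations to convergence and sum the normalized probabilities within each rotamer basin. For intervals, we will resample each window in blocks longer than its correlation time and repeat the calculation. Halving the bin width will check the discretization.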